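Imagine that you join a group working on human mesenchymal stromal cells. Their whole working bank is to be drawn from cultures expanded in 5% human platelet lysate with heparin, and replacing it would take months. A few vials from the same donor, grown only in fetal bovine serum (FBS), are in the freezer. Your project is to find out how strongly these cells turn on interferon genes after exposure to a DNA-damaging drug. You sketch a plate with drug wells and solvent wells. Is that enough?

Your sketch assumes that solvent wells are quiet, so let me show you why that needs checking. Put the glioblastoma line DBTRG-05MG in UltraGRO lysate with heparin, and within two days STAT1, STAT2 and IRF3 are more phosphorylated than in 10% FBS. Cutting the lysate to 2.5% doesn't remove the rise. If the lysate itself is provoking type I interferon, as seems likely, other cells give you reason to look as well. And you won't see it in a fold change, because dividing by solvent sets every baseline to one. If high background eats into the response, you will underestimate your drug, and if it primes the cells, you will overestimate it.

Were switching easy, I would simply tell you to use FBS. But these are different cells and a new bank costs months, so test first.

Begin by thawing one of those FBS-only vials. It is your reference, because freshly switched cells won't serve if activation lingers. Next, plate the banked cells, unstimulated, in three media: their usual one, 10% FBS, and 10% FBS with 2 U/mL heparin. The third tells you whether heparin does anything by itself. Add interferon-treated wells in each medium to show that the cells can respond. At 24 and 48 hours, blot phospho-STAT1 and measure IFN-β and MxA mRNA, in triplicate. Then express every value relative to the reference culture.

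Now you can decide. If baselines are equally low and responses similar in lysate and FBS, keep your bank and your medium. If the baseline is high, try two or three passages in FBS and repeat the test. Should that prove too few to settle the cells, expand the FBS-only vials. Then run both drug and solvent wells in 10% FBS, with no lysate or heparin.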